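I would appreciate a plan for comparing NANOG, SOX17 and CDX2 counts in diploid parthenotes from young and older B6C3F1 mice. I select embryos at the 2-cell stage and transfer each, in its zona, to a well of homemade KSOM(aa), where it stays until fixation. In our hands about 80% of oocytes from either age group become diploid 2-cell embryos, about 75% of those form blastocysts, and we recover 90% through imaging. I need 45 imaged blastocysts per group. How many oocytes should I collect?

Base the collection on your own rates and stay with KSOM(aa). The calculation is 45/(0.80 × 0.75 × 0.90), or about 84 oocytes per age group. Collecting around 100 for each gives some room for a weak batch.

Borrowed rates become misleading when parthenotes are separated into single blastomeres at the 2-cell stage. Those halves can largely fail in KSOM(aa) that supports whole parthenotes, and they warrant a pilot in single-step human IVF media before any numbers are fixed. Your embryos stay whole in their zonae, and your rates describe that same preparation. You can go straight to the experiment.

First, spread collection over at least three days, with both ages represented each day. Keep track of the donor for every oocyte, and use several females per group, since embryos from one mouse are not independent evidence about age.

Second, activate both groups with the same reagents and timing, and confirm diploid status by your usual criteria. Record the numbers collected, activated and cleaved.

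Third, distribute the 2-cell embryos so that both ages share each plate and the same lot of equilibrated medium. Keep the temperature and gas settings under which you obtained your rates.

Fourth, fix all embryos at the same interval after activation. Report the proportion reaching blastocyst in each group, including those that arrest, so that readers can see what fraction your cell counts represent.

Fifth, stain the groups together and count with the age labels hidden. Use NANOG for epiblast, SOX17 for primitive endoderm and CDX2 for trophectoderm, with a nuclear stain for the total.

Finally, compare absolute counts and lineage proportions, accounting for donor and collection day. If ordinary losses leave you short of 45, add another collection containing both ages under the same conditions.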